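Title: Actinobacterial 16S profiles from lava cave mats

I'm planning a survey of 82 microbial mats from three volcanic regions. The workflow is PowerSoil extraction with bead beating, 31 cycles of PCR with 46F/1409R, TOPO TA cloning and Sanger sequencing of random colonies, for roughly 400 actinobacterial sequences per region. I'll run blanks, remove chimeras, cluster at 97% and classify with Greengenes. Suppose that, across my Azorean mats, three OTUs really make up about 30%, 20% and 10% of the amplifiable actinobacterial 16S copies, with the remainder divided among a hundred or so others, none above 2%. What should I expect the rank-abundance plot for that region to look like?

The first concern is whether 400 clones can reproduce the underlying distribution. The three leading OTUs should contribute about 120, 80 and 40 sequences, with binomial standard deviations of roughly 9, 8 and 6. An OTU at the 2% ceiling should contribute about 8, give or take 3. Random sampling would therefore rarely swap the first two ranks and would almost never lift a minor OTU to third place.

Sampling does run short in the tail, where about 160 sequences are spread over a hundred OTUs. At an average of 1.6 each, about a fifth would be missed even if all were equally common, and more if they are uneven. This shortens the tail without changing which taxa dominate.

PCR may also approach its plateau by 31 cycles, when abundant products reanneal and rarer ones catch up. However, the third OTU is at least five times as abundant as any minor one, so erasing that step would take a severalfold bias. Modest compression is more plausible among templates that already amplify, especially as they share the reaction with other bacterial 16S genes.

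Finally, 400 sequences over roughly 27 mats is only about 15 per mat. If the dominant OTUs are patchy, unequal contributions from different mats could shift the percentages or reorder close ranks, although the large gap above the tail should survive reasonably balanced sampling.

The plot should show a steep head of three OTUs near 30%, 20% and 10%, each within about three to five percentage points from clone sampling alone, followed by a sharp drop to around 2–3% or less. A long, low tail should end in steps of doubletons at 0.5% and singletons at 0.25%. Roughly 60–85 OTUs should appear in total, so the dominance pattern will be faithful while richness is underestimated.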